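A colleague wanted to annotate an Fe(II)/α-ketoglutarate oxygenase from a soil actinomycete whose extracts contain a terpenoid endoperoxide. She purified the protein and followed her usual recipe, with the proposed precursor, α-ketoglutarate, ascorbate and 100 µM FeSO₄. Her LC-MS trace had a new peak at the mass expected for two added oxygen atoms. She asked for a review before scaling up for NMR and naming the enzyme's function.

The scale-up should wait until she has repeated the assay with no added iron. Her supplement far exceeds what the protein binds. The surplus, kept reduced by ascorbate, can break an endoperoxide's O–O bond and leave an isomer of identical mass. She could solve that structure correctly and still misname the enzyme.

Protein purified without chelators may carry enough metal for catalysis. She should incubate about 10 µM enzyme with 250 µM precursor, 2.5 mM α-ketoglutarate and 4 mM ascorbate in 50 mM Tris-HCl, pH 7.5, at 30 °C, sampling up to 2.5 hours. Only a parallel tube should receive 100 µM FeSO₄. After an acid-free quench, she should compare retention times. If iron replaces one peak with another of equal mass, the newcomer is a suspected artifact, and she should scale up without the supplement.

Evidence for this artifact is limited, so she should check whether Fe(II) and ascorbate alone isomerize the isolated product. If both tubes give the same products, her original recipe is fine.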